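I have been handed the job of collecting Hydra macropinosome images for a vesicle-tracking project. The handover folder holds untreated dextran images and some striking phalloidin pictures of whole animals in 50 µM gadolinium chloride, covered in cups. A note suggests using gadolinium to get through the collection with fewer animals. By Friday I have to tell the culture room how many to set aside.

What am I actually collecting? I need closed vesicles containing dextran, and phalloidin only shows me cups. A snapshot holds more cups if each one lingers, even when no more of them close. Indeed, this dose in intact Hydra gives no detectable rise in filled macropinosomes after a 20-minute pulse. If I cut my request fourfold, I should expect about a quarter of the vesicles I need.

So I will divide my vesicle target by the untreated yield per animal, using intact animals and the same imaged area, and request that number for each group.

The uptake evidence covers just one dose and pulse length, so a modest gain is possible. To justify a reduction, I would need a dextran pilot with at least three independent preparations of about ten animals per condition, analyzed with animals nested within preparations. I would pulse both groups together, wash, relax them in 2% urethane and image at once, since urethane is cytotoxic. Either way, I will count vesicles in the first treated batch before booking the rest.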